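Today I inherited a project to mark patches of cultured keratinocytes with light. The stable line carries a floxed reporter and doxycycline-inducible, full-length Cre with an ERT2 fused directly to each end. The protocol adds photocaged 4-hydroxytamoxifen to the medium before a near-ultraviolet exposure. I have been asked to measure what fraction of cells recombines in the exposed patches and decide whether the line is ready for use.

Does having an anchor on both ends call for a rebuild? That worry belongs to constructs in which light must sever PhoCl on each side of Cre. Those can photoconvert without recombining in stable, inducible cells, perhaps because few molecules lose both tethers. There I would move both ERT2 domains behind a single PhoCl and leave full-length Cre free at its N-terminus.

Here, though, the light acts on the caged drug. The released ligand binds ERT2, and the whole fusion enters the nucleus intact. Nothing in the protein has to be cut, and ERT2 on both ends is an established way to keep ligand-controlled Cre quiet. I will keep the line.

I will induce, add the caged compound and expose as written. Controls will include untreated cells, doxycycline alone, and induced cells given the compound in darkness. Ordinary 4-hydroxytamoxifen will serve as the positive control. Once the reporter has developed, I will count positives inside and outside the patches, since released drug can diffuse. If the patches label well above background, the line is ready.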